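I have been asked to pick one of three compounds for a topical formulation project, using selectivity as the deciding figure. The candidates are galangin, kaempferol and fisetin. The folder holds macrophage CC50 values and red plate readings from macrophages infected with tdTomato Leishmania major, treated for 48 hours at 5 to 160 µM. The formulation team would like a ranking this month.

Most people would fit the plate readings and divide. However, at tens of micromolar these flavonol aglycones can add red background that survives washing and blank subtraction. It mimics living parasites, inflating IC50s and possibly reordering my ranking.

I will repeat the treatments on chamber slides, stain with Giemsa and count amastigotes in 200–500 macrophages per culture. Percentage infected times mean amastigotes per infected cell gives an index, and inhibition is 100 × (1 − treated index/vehicle index). The IC50 fitted to that goes into CC50/IC50. Fluorescence qualifies only where treated, uninfected cells show no added signal.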